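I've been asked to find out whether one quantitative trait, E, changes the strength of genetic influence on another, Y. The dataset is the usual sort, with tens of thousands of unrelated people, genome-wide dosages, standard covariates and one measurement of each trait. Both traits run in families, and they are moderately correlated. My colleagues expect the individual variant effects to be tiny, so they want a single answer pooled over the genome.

My instinct is to multiply an interaction score by E. But what if Y modifies E's genetics? Then E includes a genetic value times Y, and my product smuggles the outcome into the predictors. No choice of standard errors cures that bias. E's additive polygenic score omits the offending term, so that is what belongs in the product.

After standardizing the traits, I'll reserve a fifth of the sample. In the rest, a per-variant scan of Y ~ G + E + G×E + covariates gives additive and interaction weights, while E ~ G + covariates gives exposure weights. These become the standardized scores S_add, S_int and S_E in the reserved fifth. Provided S_E predicts E, I'll test the product in:

Y ~ S_add + measured E + S_int + S_int×S_E + covariates.

Next I'll start over with the roles switched, and correct for both tests. One significant direction suggests asymmetry only if the other had a fair chance, and it won't prove causation. Power will drop, and the backing is chiefly simulated, so I'll try known null and one-way cases on our genotypes.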